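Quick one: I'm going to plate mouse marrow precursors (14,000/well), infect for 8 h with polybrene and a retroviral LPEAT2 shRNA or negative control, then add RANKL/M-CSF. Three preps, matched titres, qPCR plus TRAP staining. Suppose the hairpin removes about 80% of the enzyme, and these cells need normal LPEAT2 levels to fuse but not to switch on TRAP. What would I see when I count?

You'd count fewer TRAP-positive multinucleated cells with the LPEAT2 hairpin, and those that form should be smaller, with fewer nuclei. Plenty of TRAP-positive cells should remain, mostly with one or two nuclei, while the controls form large osteoclasts.

An 80% loss puts the enzyme well below the normal level you say fusion needs. RANKL can still induce TRAP, so the cells turn positive but tend to stay separate. Residual enzyme and any uninfected cells will probably allow some fusion.

Could off-target silencing change that picture? The hairpin would have to hit something that restores fusion, blocks differentiation or kills the cells, and nothing here suggests that. A second hairpin or rescue would matter for proving an unknown requirement, but your prediction already assumes it. Polybrene and viral exposure are shared with the control.

Count TRAP-positive cells with at least three nuclei separately from the smaller ones. Across the three preps, the fraction of nuclei in multinucleated cells should fall, while the fraction in TRAP-positive cells stays similar.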